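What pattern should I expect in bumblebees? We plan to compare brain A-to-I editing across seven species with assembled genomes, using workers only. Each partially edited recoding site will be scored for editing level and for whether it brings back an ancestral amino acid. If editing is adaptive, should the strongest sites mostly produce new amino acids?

You are asking a record of what once worked to reveal why something is kept now. When competing explanations both require a workable alternative, that record tends to look the same under either.

Here, repairing a harmful A and maintaining two useful proteins both require a tolerable G. Strong restorative editing could be common either way, so your expectation might lead you to reject adaptation wrongly. Restoration establishes past tolerance and leaves compensation unproven.

Keep every site and test for missing substitutions instead. Call ancestral editing without the species being tested. Multiply the number of strong synonymous sites (above 10%) by the recoding-to-synonymous ratio among weak sites (below 5%). This caps the strong recoding sites preferring A, provided that weak sites prefer A and stronger unwanted editing is removed at least as efficiently. If editability is worthless, the remainder prefer G. Apply background nonsynonymous and synonymous A-to-G rates to those two groups respectively, and simulate the total. Significantly fewer observed substitutions would support adaptation in the set.

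I can't promise that outcome in bees. Cephalopod labs get opposite answers on replacement rates, and nobody knows why, so see whether yours survives separate changes to the species set and the ancestral editing criterion.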